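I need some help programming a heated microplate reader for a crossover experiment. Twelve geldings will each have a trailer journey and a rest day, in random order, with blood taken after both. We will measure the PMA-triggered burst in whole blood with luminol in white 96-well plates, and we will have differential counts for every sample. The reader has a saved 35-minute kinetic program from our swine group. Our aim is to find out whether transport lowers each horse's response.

Write a new program that runs for 90 minutes at the very least. The saved one suits pig blood, with its peak at 10–15 minutes. Horse blood given about 0.9 µM PMA at 37.5 °C crests at roughly 50–60 minutes, and using wells gives you no reason to expect an early peak. Pairing would not rescue a short run either, because a transport-induced delay would still look like a loss of output.

1. Preheat the reader to 37.5 °C and set a luminescence cycle every 5 minutes, leaving the plate in the dark chamber throughout.
2. Schedule the journeys so that each sample can start within 30 minutes of venepuncture. Remember that each plate occupies the reader for at least an hour and a half.
3. Load each test well with 90 µl of 10⁻⁴ M luminol and 10 µl of heparinized blood, then trigger it with 10 µl of 10⁻⁵ M PMA. Control wells receive 10 µl of buffer instead.
4. Rehearse with blood from a few geldings. Equine timing data are sparse, and plates may warm differently from tubes. Accept the duration only once the traces pass their maximum and descend, adding cycles if they do not. Rehearse again after any adjustment to heat or PMA concentration.
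5. Divide each reading by the neutrophil count for that particular draw. Transport can change the count, so one value per horse will not do.
6. Specify in advance a mixed model of the entire corrected curves, including treatment, time, their interaction and period. Use a random intercept per horse, with autoregressive errors within each run, and evaluate age by AIC.
7. List peak height and integrated light as secondary endpoints, expecting them to track each other closely.

You can then say whether transport alters the burst, although its value as a stress marker in horses remains uncertain.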